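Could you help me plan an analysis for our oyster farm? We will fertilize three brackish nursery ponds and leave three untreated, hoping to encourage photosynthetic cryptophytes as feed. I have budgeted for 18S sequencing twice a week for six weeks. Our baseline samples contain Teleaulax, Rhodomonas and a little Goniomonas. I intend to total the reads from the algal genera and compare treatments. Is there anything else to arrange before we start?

Yes, arrange to count chloroplast-bearing cells, and make that your response variable. In fresh water, abundant plastid-free cryptophytes appear to be filed under photosynthetic genera, so they survive the removal of Goniomonas and CRY1 reads. Fertilizer can boost their bacterial prey, and their growth could pass for success. Whether this applies in brackish ponds is uncertain, but your slides will tell you.

At each visit, keep one aliquot in Lugol's solution for settling counts and cell sizes. Fix another with Lugol, formaldehyde and thiosulfate, collect it on a 0.8 µm filter within 24 hours, and freeze it.

Label the filters by CARD-FISH (amplified fluorescent hybridization) with a general cryptophyte probe, and counterstain with DAPI. First confirm that the probe covers your taxa and that cultured Rhodomonas keeps its chloroplast fluorescence through processing. Then score every labeled cell for a plastid.

Divide plastidic cryptophytes by all DAPI-stained eukaryotes and multiply by eukaryotes per milliliter. Compare those concentrations between treatments, using ponds as replicates, and present the reads separately.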